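Dear Tomas,

Anyone watching the protease inhibitor PAI-1 survive copper in its storage buffer might declare it copper-resistant. They would be wrong. The concentrated ammonium sulfate protects it, possibly by weakening copper binding, and it is far more sensitive in lower salt.

Likewise, dim antibody staining of a plant section suggests that the target is rare. With certain antibodies, however, a high-salt wash can cause the dimness, probably by weakening attachment. Each time, a property of the solution gets credited to the specimen.

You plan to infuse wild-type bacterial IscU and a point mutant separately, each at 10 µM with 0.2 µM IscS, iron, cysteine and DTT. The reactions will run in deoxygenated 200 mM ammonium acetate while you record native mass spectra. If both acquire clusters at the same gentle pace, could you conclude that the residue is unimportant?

Your samples would share a vast surplus of one salt, and at that abundance a weak side effect can set the pace. Here the salt is acetate, which inhibits IscS-driven assembly, perhaps by competing for iron or the cysteine site. A sluggish sulfur supply could hide a real defect, so you might acquit the residue as wrongly as others call PAI-1 resistant.

Those cases call for less salt, while yours calls for a different one. Use deoxygenated 200 mM ammonium formate at pH 8.0. Since formate remains partly inhibitory, first measure both proteins' assembly anaerobically at 456 nm, in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Trust a tie in the mass spectrometer only if the optical slopes also tie in each buffer.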